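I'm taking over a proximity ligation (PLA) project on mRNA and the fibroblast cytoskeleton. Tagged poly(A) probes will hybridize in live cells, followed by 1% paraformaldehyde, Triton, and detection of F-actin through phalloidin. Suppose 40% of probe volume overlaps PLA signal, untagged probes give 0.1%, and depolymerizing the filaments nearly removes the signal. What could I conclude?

A fixative familiar from RNA work is being used for a measurement that also depends on a protein. That can cost signal unnoticed when the protein would be better served by something else. For vimentin, methanol and acetone give more PLA puncta than paraformaldehyde, despite similar staining.

Is there such a mismatch here? My filament is detected through phalloidin, whose binding methanol disrupts. Choosing for the protein therefore leads straight to paraformaldehyde.

I could conclude that mRNA lies close to F-actin, with the signal requiring both the tag and intact filaments. I'd report 40% as a relative measure, since labeling is deliberately incomplete. I'll proceed as written, with 15 minutes' recovery, 10 minutes in 1% paraformaldehyde in PBS, and 5 minutes in 0.2% Triton X-100.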